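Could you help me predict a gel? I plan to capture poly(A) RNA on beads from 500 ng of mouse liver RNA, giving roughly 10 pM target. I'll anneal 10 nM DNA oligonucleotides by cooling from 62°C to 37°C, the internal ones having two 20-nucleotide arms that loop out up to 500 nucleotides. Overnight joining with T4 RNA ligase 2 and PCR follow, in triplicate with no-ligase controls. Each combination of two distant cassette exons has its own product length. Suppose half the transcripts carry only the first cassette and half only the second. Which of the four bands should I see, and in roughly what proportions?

The bands report exon connectivity only if each ligated chain forms on one RNA. Could an oligonucleotide bridge two transcripts and create a false "both" or "neither" product? Once one arm binds, its second site is tethered within 500 nucleotides, at an effective concentration of very roughly micromolar. Sites on other transcripts are at about 10 pM, some five orders of magnitude lower. Beads concentrate the RNA, but your target is a small fraction of what is captured, so its copies should mostly be anchored out of each other's reach. The thousandfold oligonucleotide excess also fills the sites that a bridge would need. Bridging should therefore be negligible.

Each transcript will template the product matching its own exons, although differences in ligation and PCR efficiency may skew the ratio modestly, and a longer product stains more brightly per molecule.

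You should see two bands, first cassette only and second cassette only, at roughly 1:1. The "both" and "neither" bands should be essentially absent, and the no-ligase lanes blank.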